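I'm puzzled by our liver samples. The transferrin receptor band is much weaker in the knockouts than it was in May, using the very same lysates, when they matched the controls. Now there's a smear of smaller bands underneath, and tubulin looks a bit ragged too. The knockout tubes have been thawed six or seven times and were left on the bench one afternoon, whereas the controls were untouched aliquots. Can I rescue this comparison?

Probably not from those tubes. A weaker band with smaller products underneath and ragged tubulin points to proteolysis from the thawing and bench time. Because only the knockouts were mishandled, you can't separate genotype from damage, and normalizing won't help, as proteins degrade at different rates. The May result is the one to trust.

1. Quantify the original May images, provided they are unsaturated and have a loading control. They may already give you the comparison.
2. Look for untouched knockout aliquots, or leftovers frozen in sample buffer since May. Run one beside a mishandled tube and a control, and check the Ponceau stain. A restored band without the smear confirms handling as the cause.
3. If you have frozen liver, make new lysates from both genotypes on the same day. Homogenize about 30 mg, straight from frozen, in 600 µl of cold RIPA with fresh protease inhibitors and EDTA, then clear at 4°C. Store single-use aliquots at minus 80°C, with some already denatured in sample buffer.
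4. If no frozen material remains, stain fixed liver for the receptor as a rough check, or collect from new animals matched for age, sex and diet, since iron status affects its level.

Leave the current blot out of the analysis and record why. Only if freshly prepared knockouts also show the fragments would I suspect real biology.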